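It would be hasty to discard a wheat line because its leaves score badly in a December freezing test. Fluorescence from frozen and thawed leaves predicts winter survival poorly when plants are freshly hardened, and better in late winter, possibly because the photosynthetic membranes must first experience natural frosts.

It would be equally hasty to dismiss a steroid that fails to make purified rat insulin-producing cells divide. They respond when dosing starts within three days of serum-free culture, but can be unresponsive by the sixth, while still alive. Nobody knows why. Both assays partly report what the material went through beforehand.

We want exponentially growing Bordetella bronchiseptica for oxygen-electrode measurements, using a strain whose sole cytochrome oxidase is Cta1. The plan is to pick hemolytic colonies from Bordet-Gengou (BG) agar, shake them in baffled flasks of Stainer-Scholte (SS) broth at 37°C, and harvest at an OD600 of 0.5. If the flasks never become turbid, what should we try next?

The plan treats the stage before the flask as mere preparation. Living material, however, adjusts to where it has been, and may stay that way after a move. Time on BG is the counterpart of the leaves' season and the rat cells' wait, while growth in broth is the response being demanded. Blaming its absence on the oxidase could lead us to abandon a feasible measurement, or to hunt for an unnecessary suppressor mutation.

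The parallels are remedied by changing the timing, but here the medium must change. The Cta1-only strain does not grow in SS broth straight from BG, yet grows at roughly the wild-type rate after SS agar, for reasons still unknown. Allow 72 hours on BG, then restreak once on SS medium with the usual supplement and about 1.5% agar. Inspect daily at 37°C, inoculate starters from single colonies, and dilute these into the flasks at an OD600 of 0.1.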